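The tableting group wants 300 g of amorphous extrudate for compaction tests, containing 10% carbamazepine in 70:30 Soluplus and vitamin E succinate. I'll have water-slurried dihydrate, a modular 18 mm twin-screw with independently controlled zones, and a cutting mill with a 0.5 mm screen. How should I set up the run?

These materials respond to heat at different points, so the order in which they meet it matters. If one is easy to dissolve only briefly, its solvent has to be liquid by then.

The dihydrate probably turns disordered as it dehydrates at 40–80 °C, but recrystallizes around 85–90 °C. Soluplus warming alongside it would still be too stiff to absorb it. A single blend would therefore risk giving the group compaction data on partly crystalline material.

So I'll prepare the melt first and add the hydrate downstream. Polymer and plasticizer go in at 5.4 g/min, through two kneading blocks at 140 °C, then cool in zones held at 60 °C through to the die. There a second feeder delivers dihydrate at 0.69 g/min, allowing for its 13% water, just before a 90° kneading block. I'll start at 200 rpm and inspect the strand by polarized light before milling.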